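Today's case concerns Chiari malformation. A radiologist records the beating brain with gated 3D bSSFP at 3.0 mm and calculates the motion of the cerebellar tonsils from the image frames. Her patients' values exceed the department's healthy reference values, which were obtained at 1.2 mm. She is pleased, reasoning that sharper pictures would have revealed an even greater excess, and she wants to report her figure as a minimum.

Her minimum may be an overestimate. Phase-based optical flow works from intensity patterns, essentially dividing their phase change over time by their phase gradient in space. Blurring need not reduce that ratio, and estimates can grow once voxels exceed about 1.8 mm. Equalizing the matrix and the smoothing in millimetres offers no guarantee.

She should rescan at the reference's 1.2 mm and reuse its analysis settings. Support for the effect is limited, and its cause is unproven. Repeated scans of one person at both sizes would show her whether it exceeds ordinary rescan variation.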